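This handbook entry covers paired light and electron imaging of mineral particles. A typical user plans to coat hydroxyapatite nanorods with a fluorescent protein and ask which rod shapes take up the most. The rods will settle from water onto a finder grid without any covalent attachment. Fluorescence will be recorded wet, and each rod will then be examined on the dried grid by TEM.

A fluorescence map identifies particles only for as long as they stay where they were mapped. Bacterial cellulose nanocrystals carrying a GFP label do not stay put when dried from water, and they tend to clump as well. Depositing them in 1% gelatin allows matching. Mineral rods might share both the difficulty and its solution, so compare preparations before collecting data.

1. Mix dilute labeled rods 1:1 by mass with 2% food-grade gelatin, giving 1%. The cellulose recipe uses particles at 0.002 mg/mL before mixing, which is a starting point for obtaining separate spots.
2. Make a second mixture with water replacing the gelatin. This shows whether your rods need any help.
3. Hold both at 45 °C for 15 minutes, then cool to room temperature. Equal treatment keeps an effect of heat from being credited to gelatin.
4. Place 5 µL of each on identical finder grids, leave for 2 minutes, and blot. Use the grid type intended for the real experiment, as another surface could behave differently.
5. Map about 20 spots per grid while wet. Drying first is a risky shortcut, given how much fluorescence it costs labeled cellulose. Choose spots within the openings, because the bars contribute background.
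6. Dry both grids and revisit every mapped position by TEM. Count a match only when the rod is in place and unclumped, since a cluster cannot tell you which rod supplied the signal. This count is the right guide whether failures come from drying dragging rods about or from coated rods gripping that film poorly.
7. Inspect contrast in both images. Gelatin neither adds noticeable fluorescence nor conceals cellulose crystals, but your measurement needs readable rod outlines.
8. Compare the counts. Adopt gelatin if it gives more matches with adequate contrast, and keep water if it matches the rods reliably and at least as often.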